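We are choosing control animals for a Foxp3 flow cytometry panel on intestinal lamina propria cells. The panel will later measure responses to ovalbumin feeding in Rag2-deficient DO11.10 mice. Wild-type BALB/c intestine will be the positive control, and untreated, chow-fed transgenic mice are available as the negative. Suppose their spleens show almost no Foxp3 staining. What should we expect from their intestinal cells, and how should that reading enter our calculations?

A Foxp3+ percentage belongs to the tissue in which it was measured. Untreated Rag2-deficient DO11.10 mice eating chow lack thymic Tregs and have very few splenic ones, yet their intestinal percentage can surpass that of wild-type animals.

For any tissue, define P as 100 times the Foxp3+ fraction of live CD4+ cells carrying the transgenic receptor. Let B be its value without antigen and I the change caused by feeding. Then:

P(fed gut) = B(gut) + I.

Subtracting an untreated spleen gives I + B(gut) − B(spleen), which overstates induction by the whole gut excess. Subtracting the matching gut site removes that error:

I = P(fed gut) − P(untreated gut).

Because B depends partly on diet, this cancellation requires a shared base diet.

Laboratories disagree on B(gut), so measure it alongside the spleen in your own untreated mice. Since it can be well above zero, placing a gate to make their intestine look negative could discard real Tregs.

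Set the gate with a fluorescence-minus-one control on intestinal cells, and assign the untreated transgenics the role of measured biological baseline.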